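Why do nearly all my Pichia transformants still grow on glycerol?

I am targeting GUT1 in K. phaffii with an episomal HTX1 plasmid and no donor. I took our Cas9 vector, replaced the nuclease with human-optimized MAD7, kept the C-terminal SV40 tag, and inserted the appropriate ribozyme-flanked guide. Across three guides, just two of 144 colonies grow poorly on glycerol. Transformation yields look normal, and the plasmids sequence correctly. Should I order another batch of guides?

Fix the nuclease first. SV40 suits Cas9 in K. phaffii but usually leaves MAD7 nearly ineffective. Replace it with the host's Set7 nuclear localization signal, fused in frame before the stop codon. Choose the coding sequence together with that signal, because human optimizations can differ about fourfold even with Set7. Copy a version validated with Set7 exactly and forbid vendor reoptimization, or compare several. The evidence comes from one locus and vector system, so verify your rebuild by scoring 40–70 random colonies on glycerol and sequencing several.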